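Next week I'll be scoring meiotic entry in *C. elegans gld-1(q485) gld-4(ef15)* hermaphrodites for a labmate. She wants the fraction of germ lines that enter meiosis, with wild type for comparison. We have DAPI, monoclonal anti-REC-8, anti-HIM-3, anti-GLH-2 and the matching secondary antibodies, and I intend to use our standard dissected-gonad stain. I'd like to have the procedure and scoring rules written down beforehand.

The genotype decides whether our panel is suitable. HIM-3 misleads in *gld-1(q485) gls-1(ef8)*, where germ cells enter meiosis without detectable staining for it. That is not a general consequence of removing two RNA regulators. My strain is *gld-1 gld-4*, in which the usual HIM-3 stain works, so I'll go ahead with REC-8, HIM-3 and DAPI.

1. I'll grow the mutant and wild type at 20°C, pick mid-L4 animals and dissect them 24 hours later.

2. I'll fix, permeabilize and block the gonads by our normal procedure, handling both genotypes together.

3. I'll apply anti-REC-8 at 1:20 and anti-HIM-3 at 1:200, with our routine penetration control, anti-GLH-2, at 1:200. After washing, I'll add secondary antibodies at 1:500 and stain with DAPI.

4. I'll image each intact gonad from the distal tip onward. As in any run, wild type should show the normal pattern, and GLH-2 should show that antibodies got into the tissue.

5. I'll scan for the boundary at which nucleoplasmic REC-8 decreases, crescent-shaped nuclei appear and HIM-3 staining comes up. REC-8 only has to fall, so a residual signal won't disqualify a gonad.

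6. I'll count a germ line as entering meiosis when it has a region with those features. I'll count it as blocked when nucleoplasmic REC-8 persists along its whole length and there is neither meiotic morphology nor HIM-3 staining.

7. For each genotype, I'll divide the number of germ lines that enter by the number scored.

My labmate's question is about entry, and these three readouts answer it in this strain. I'll order nothing new, run the standard stain, and give her both fractions with the counts and the markers used.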